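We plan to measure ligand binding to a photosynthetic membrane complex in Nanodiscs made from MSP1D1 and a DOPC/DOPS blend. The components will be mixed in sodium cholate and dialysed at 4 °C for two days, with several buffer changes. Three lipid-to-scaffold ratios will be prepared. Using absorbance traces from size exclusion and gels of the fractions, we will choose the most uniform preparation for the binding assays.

Assembly will proceed at 4 °C as planned. Fluid lipids can assemble poorly in the cold when methyl-β-cyclodextrin captures detergent rapidly, and such reactions need a short incubation near 30 °C. Our detergent leaves slowly through a dialysis membrane, so that concern does not apply, and both lipids remain fluid at the working temperature. We will compare the three ratios by peak height and width at 280 nm, confirm that the complex and scaffold elute together, and take forward the ratio giving the sharpest peak with good recovery.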